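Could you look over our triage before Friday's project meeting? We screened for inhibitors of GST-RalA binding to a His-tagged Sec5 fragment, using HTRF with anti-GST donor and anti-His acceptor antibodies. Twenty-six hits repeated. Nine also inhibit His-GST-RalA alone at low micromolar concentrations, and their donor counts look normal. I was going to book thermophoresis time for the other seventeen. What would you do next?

Keep the nine provisionally, and run plain His-GST before booking. A true RalA ligand could inhibit your control because RalA is part of it, perhaps by changing how the GST-linked molecules associate. That mechanism has not been demonstrated.

First, adjust His-GST-RalA to give the primary assay's signal. Set up His-GST at the same molarity, changing neither antibodies nor buffer.

Next, titrate all twenty-six in the three assays. With R = 10,000 × emission at 665 nm / emission at 620 nm, percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Keep watching the donor counts.

Discard compounds that suppress His-GST at roughly their primary potency. Any of the nine that leave it flat are possible RalA binders, even if their other two curves overlap. Take them to thermophoresis with GST-free RalA, alongside hits that affect neither control.

Finally, test endogenous RalA-Sec5 co-immunoprecipitation, normalised to bait, and RalA signalling in cells. On Friday, call these compounds candidates, since support for this reading is limited and damaged or aggregated RalA could mimic it.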